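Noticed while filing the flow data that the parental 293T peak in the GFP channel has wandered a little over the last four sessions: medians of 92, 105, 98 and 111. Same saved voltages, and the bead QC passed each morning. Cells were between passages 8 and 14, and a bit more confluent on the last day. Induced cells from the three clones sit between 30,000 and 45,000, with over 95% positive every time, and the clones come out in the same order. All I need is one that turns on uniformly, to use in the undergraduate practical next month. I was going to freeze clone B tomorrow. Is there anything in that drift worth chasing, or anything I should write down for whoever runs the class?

There's nothing worth chasing, so freeze clone B tomorrow. Medians of 92 to 111 are ordinary day-to-day variation in autofluorescence, and your induced cells are roughly 300 times brighter or more. With the beads passing, over 95% positive every time and the clones in a consistent order, you have what the practical needs.

For whoever runs the class, I'd put these on one page:

- Record the clone, passage number, medium, any selection antibiotic and where the vials are.
- Give the inducer concentration, induction time and seeding density you used.
- Name the cytometer and saved settings, and attach an example plot with its gates.
- Say to expect a parental median around 100 and induced cells around 30,000 to 45,000, with over 95% positive, on those settings.
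- Ask them to include parental and uninduced clone B cells, and to set the positive gate on that day's parental sample.

Freeze ten or so vials from a healthy, subconfluent, uninduced culture, so there are spares for next year. Have one thawed about two weeks before the class, which leaves time to expand the cells and do a trial induction. It's also worth warning the students that 293T cells lift off very easily, so they should add medium gently down the side of the well.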